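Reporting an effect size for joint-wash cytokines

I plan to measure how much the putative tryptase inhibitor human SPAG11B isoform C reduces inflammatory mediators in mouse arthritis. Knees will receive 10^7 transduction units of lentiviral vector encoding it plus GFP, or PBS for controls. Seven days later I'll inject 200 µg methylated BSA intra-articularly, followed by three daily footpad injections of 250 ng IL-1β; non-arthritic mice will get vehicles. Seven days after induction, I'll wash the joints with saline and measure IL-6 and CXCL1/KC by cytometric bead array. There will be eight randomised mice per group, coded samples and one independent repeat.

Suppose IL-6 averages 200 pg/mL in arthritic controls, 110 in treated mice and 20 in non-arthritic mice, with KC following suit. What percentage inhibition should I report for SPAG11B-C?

Let's put the arithmetic up first. IL-6 falls by 90 pg/mL, which is 45% of the arthritic level. Arthritis adds 180 pg/mL above baseline, so the treatment removes 50% of the induced rise.

Now we list what differs between those two groups. Treated knees receive SPAG11B-C, but they also receive viral particles, vector RNA, GFP and whatever accompanies the vector from the producer cells. Controls receive only PBS. Ten million transduction units is a substantial exposure for a joint space of a few microlitres. It can trigger innate sensing and type I interferon, which can dampen IL-1-driven responses and KC production, or it can prime the synovium to respond more strongly. The seven-day wait allows the initial burst to subside, but GFP expression continues, resident cells may remain altered, and adaptive responses are developing just as we induce arthritis.

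How large would that effect have to be to matter? If a GFP-only vector left IL-6 at 200, we would credit the gene with 50% inhibition. If it gave 155, the gene's effect would be 45 out of 135, or 33%. If it gave 110, the gene would have contributed nothing, and if it gave 250, inhibition would be about 61%. A plausible vector effect of only 20–25% therefore changes our answer considerably. KC following suit doesn't separate these cases, because both mediators share upstream signals, and the repeat would reproduce the same ambiguity.

We therefore can't report a percentage inhibition for SPAG11B-C itself from this design. We can say that the SPAG11B-C/GFP vector reduced the arthritis-induced IL-6 rise by 50% relative to PBS, or total IL-6 by 45%. To isolate the gene's contribution, we need an arthritic group given a GFP-only vector, matched for dose and preparation. If its mean is V, we report 100 × (V − 110)/(V − 20), and calculate KC from its own values in the same way.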